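A size-exclusion column, dear colleague, is meant to tell you how big a protein assembly is. Yet shape and dissociation also affect when it emerges, so six subunits can arrive where four were expected and seem to confirm a crystal structure. Whenever different objects give one reading, we tend to see the one we anticipated.

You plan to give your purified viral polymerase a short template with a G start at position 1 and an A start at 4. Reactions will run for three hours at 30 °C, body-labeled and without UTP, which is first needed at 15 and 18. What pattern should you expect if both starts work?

Your gel, like that column, identifies things by migration alone. Two working starts should give bands of 14 and 11 nucleotides, but so could the downstream start by itself. Misincorporation or a trace of UTP can carry its RNA past 15 to the next stop, making exactly 14. That RNA is your disguised hexamer, and it would exaggerate or even invent upstream initiation.

Treat the longer band as an upper bound until you know its 5′ end. Run separate reactions with γ-32P ATP and γ-32P GTP, which mark only the first nucleotide. Skip phosphatase, and include inactive polymerase to catch label transfer by kinases. ATP label in the 14-mer demonstrates read-through, while GTP label there still leaves a mixture possible.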